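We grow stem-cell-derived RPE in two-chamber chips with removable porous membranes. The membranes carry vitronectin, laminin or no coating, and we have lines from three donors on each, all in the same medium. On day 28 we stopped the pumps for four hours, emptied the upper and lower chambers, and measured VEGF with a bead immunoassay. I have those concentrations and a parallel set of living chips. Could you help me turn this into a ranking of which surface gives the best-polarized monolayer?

Use the parallel chips to measure the distribution of bestrophin-1 (BEST1), a basolateral membrane protein, and build your ranking from that.

With its pumps off, your chip behaves much like a static insert. Basally released VEGF must cross the coating and membrane before you can sample it. After only four hours, polarized cells on a coating can show equal amounts on both sides, or more above, which gives uncoated membranes a misleading advantage. Beads cannot fix this, because they report only what reached the fluid. The coating may retain VEGF, or apical clearance may need longer, but the mechanism is unsettled.

First, record resistance if the chips have electrodes, keeping the actual values. For supporting VEGF data, collect for about 24 hours if the chips tolerate it, and correct for chamber volumes. Coating effects may persist even then.

Next, fix the membranes for 30 minutes in 4% paraformaldehyde and set aside a strip for ZO-1 and actin. Give the rest 30 minutes in 10% sucrose, 30 minutes in 20%, and a night in 30% at 4 °C. Embed, cut 10 µm frozen cross-sections, stain BEST1 and nuclei, and image at about 63×. Confocal side views will do if you verify that they resolve both surfaces through the pigment.

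For each side of the cells, divide summed BEST1 fluorescence by signal area. Then divide the basolateral result by the apical result. Correctly polarized cells score above one.

Finally, order the surfaces by mean score across your donors. If the gaps lie within donor variation, call a tie and choose on resistance, morphology and how reliably cultures succeed. Check the winner for unbroken junctions, actin rings and few mesenchymal cells. Rankings from porcine cultures may not carry over to your lines, so let your own images decide.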